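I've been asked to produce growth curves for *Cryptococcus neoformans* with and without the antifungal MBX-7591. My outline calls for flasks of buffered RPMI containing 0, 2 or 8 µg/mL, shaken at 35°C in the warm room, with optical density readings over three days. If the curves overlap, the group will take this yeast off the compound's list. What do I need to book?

I need a shaker in a CO2 incubator too. The warm room supplies only air, where MBX-7591 scarcely affects this yeast in broth microdilution, although it stops growth in 5% CO2. Shaken flasks might behave differently, but if they follow suit, overlapping curves would make us discard an active compound.

I'll split one inoculum between two sets of vented flasks, one in air and one in 5% CO2, matching temperature and shaking. Each set gets its own untreated control, and I'll plot both. Useful inhibition in either keeps the yeast on our list.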